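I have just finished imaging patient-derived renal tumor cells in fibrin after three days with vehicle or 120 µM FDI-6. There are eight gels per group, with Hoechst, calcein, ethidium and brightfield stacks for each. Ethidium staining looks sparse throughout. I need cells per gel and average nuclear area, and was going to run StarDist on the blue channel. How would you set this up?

Start with the green channel. Around this dose, as many as half the cells may lack visible nuclei while still excluding ethidium, and your plan would drop them. Check overlays, since cultures may differ.

Outline calcein bodies without nuclear seeds, add ethidium-positive cells, flag brightfield-only bodies, and list inseparable colonies separately. Next, assign Hoechst pieces to bodies, keeping those that receive none. For each gel, report total cells and the fractions with fragmented and undetectable nuclei. Average nuclear area only over cells with signal, summing their fragments, and present it beside those fractions.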